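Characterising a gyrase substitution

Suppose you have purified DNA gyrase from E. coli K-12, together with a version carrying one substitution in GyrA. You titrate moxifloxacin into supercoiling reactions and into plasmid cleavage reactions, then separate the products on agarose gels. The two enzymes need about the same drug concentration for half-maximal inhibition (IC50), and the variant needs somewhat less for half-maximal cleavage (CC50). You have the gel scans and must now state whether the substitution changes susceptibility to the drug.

A hasty report would call this variant sensitive, or even hypersensitive, when it could be strongly resistant. Moxifloxacin is a poison that damages cells by stabilising enzyme-DNA cleavage complexes. CC50 marks the point halfway up an enzyme's own curve, however low that curve is. A normal IC50 offers no reassurance, since the drug can block catalysis while trapping few complexes. You must therefore compare the heights of the cleavage curves.

1. Confirm that enzyme and DNA concentrations were matched and that both titrations reached saturation. Check drug-free supercoiling, so that a poor preparation is not mistaken for a resistant enzyme.
2. Quantify linear plasmid, the product of double-stranded breaks, as a percentage of input DNA. For a drug that induces single-stranded breaks, use nicked plasmid. Never set each curve's maximum to 100%, because that erases the difference you need.
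3. Fit cleavage = baseline + A × c^h / (CC50^h + c^h). Here c is drug concentration, h is the Hill slope, and A is net maximal cleavage. Use each enzyme's own drug-free baseline, which can reach 10–15% and could make up most of a weak responder's signal.
4. Calculate A(variant)/A(wild type), with uncertainty from replicates. If A is small, distrust CC50, since its error may exceed the estimate.
5. Call the variant sensitive only if plateau and potency are both preserved. A markedly lower plateau or higher CC50 supports biochemical resistance. Treat a plateau loss of roughly fivefold or more as marked, and report smaller losses as partial responses. This guide rests on few variants and is not a validated cutoff.

Until you have the plateaus, write that potency is retained and classification is undetermined. Where possible, check the final call in otherwise identical cells, remembering that sensitive topoisomerase IV can mask resistance in gyrase.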